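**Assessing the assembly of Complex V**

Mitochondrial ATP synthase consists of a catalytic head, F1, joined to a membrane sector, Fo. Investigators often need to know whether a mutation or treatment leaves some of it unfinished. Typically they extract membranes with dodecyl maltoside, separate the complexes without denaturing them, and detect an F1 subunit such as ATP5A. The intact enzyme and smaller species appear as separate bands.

The separation of choice is high-resolution clear-native PAGE. In the more familiar blue-native technique, Coomassie G-250 can dislodge F1 and so mimic failed assembly. Detergent controls that retain the dye cannot eliminate this possibility.

Exclude Coomassie from every solution, and let 0.05% deoxycholate with 0.02% dodecyl maltoside in the cathode buffer confer charge. Express the holoenzyme band, near 610 kDa, as an approximate share of all ATP5A in the lane. Because the artefact is inconsistent and its size is not established, examine one extract by both techniques, distrusting any F1 that requires the dye to appear.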